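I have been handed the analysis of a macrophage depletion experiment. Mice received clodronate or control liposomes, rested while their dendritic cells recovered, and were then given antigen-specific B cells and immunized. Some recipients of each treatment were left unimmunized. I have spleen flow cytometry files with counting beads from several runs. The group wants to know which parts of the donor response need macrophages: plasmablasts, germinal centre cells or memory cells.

My first instinct is to compare cells per spleen. But clodronate can profoundly shrink the whole splenic B cell pool, and that loss can outlast the wait for dendritic cells. The fold change in a subset's count equals the fold change in total B cells times the fold change in its frequency among them. If the pool halves and donors follow, every unaffected subset halves too, and I would wrongly report failed priming.

So I will first use the beads to plot total lymphocytes and B cells per spleen by treatment. My B cell gate must include CD138-positive cells with reduced CD19, or I will lose plasmablasts.

If the pool shrank, I will report that as its own finding. My main comparison will then be 100 × donor subset events ÷ total B cell events in the same spleen. Where donors make up a substantial share of B cells, I will divide by host B cells.

That assumes donors track the pool, which is uncertain because they arrived after depletion. The unimmunized mice will tell me. Similar donor frequencies across treatments support normalizing. Similar donor counts despite host loss mean that normalizing would inflate the treated response, so I would keep counts. If neither matches, I will divide responding counts by each treatment's mean unimmunized donor count.

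Next I will express each subset as a percentage of all donor cells, which uniform loss should leave unchanged. I will compare log-transformed normalized values with experiment as a blocking factor, plotting one point per mouse beside B cell totals and donor composition. I will call a defect selective only if the subset falls both after normalization and as a share of donors.

The evidence for this shrinkage is limited and results differ between labs, so our own totals must decide. If they are unchanged, counts will do.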